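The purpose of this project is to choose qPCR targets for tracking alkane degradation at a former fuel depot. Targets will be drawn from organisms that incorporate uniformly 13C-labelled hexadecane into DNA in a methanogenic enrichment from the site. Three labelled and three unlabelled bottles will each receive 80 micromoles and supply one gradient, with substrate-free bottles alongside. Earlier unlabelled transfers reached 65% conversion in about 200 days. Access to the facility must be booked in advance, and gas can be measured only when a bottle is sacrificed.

Target selection requires well-labelled DNA and a control at a comparable growth stage. Harvesting everything on day 200 would guarantee neither. Although ordinary carbon isotope effects are slight, methanogenic growth on fully labelled hexadecane can be many weeks behind. We could then miss the real degrader, or mistake a difference in community stage for labelling, and build the field assay around the wrong organism.

1. We will set the reference time T at 200 days and reserve incubation space for 400.

2. One control will be sacrificed on each of days 180, 200 and 230, corresponding to 0.9T, T and 1.15T. Labelled harvests will be later and more dispersed, on days 210, 280 and 340, corresponding to 1.05T, 1.4T and 1.7T. Day 210 protects against there being no lag. Should routine gas sampling become available, each treatment will instead be harvested on reaching 65%.

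3. Before extraction, we will measure methane, subtract the substrate-free value, and divide by 980 micromoles, the theoretical yield at 12.25 moles per mole.

4. Each labelled bottle will be assigned the control nearest in conversion, irrespective of harvest day. The well-matched pair closest to 65% will be the primary comparison. Bottles from different dates will not be treated as replicates.

5. A taxon will qualify for primer design if it is enriched in the labelled heavy fractions relative to the equivalent control fractions. Taxa that appear labelled only after the plateau will be held back as possible cross-feeders.

6. If no pair matches reasonably, or all labelled bottles show low conversion, the target list will be reported as provisional. Lack of label will not then exclude an organism.

The lag has limited documentation and no established cause, so this schedule is a precaution. We will plot conversion against age for both treatments and base any repeat on those timings.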